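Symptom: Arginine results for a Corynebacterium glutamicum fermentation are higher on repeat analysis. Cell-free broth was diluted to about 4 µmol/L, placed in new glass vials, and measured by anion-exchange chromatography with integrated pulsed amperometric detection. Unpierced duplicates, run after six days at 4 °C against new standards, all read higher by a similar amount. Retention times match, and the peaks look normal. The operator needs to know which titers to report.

Inject pure water stored for six days in the same vials, alongside a fresh blank. Unwashed glass adds a peak beneath barely retained arginine, and fresh standards cannot cancel its growth. A refrigerated week may add two to three micromoles per liter, although data are sparse, so measure yours. Express each blank as apparent arginine, b. Bias is about 100 × b/C percent at true in-vial concentration C. Unless C exceeds 20b, even for the first run, redilute retained broth and repeat with samples, standards, and blanks in polypropylene.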